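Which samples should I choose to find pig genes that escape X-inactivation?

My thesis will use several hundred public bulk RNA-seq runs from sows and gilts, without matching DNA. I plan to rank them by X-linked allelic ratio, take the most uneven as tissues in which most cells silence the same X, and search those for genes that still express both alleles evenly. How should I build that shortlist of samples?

A bulk library pools transcripts from many cells, each with one active X. When most cells have chosen the same copy, X-linked reads lean towards its alleles while autosomal reads stay balanced. A small fraction of public pig samples, though, lean on the autosomes as well, for reasons that remain unknown. Ranking on the X alone can put these on your shortlist, where an evenly expressed gene would look like an escapee without the skew ever having been established.

Build the list from three chromosomes instead.

1. For every run, call SNPs on the X and on the two autosomes nearest to it in length. This is the essential addition, and the thresholds must be identical.
2. Correct for mapping bias. Keep sites with at least ten reads per allele, and use only the best-covered one per gene. Exclude pseudoautosomal regions and sites with a cross-sample mean reference fraction outside 0.40–0.60.
3. Convert each reference fraction r to x = max(r, 1 − r). For each chromosome with ten or more SNPs, maximise the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), with μ from 0.5 to 1.
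4. Put aside runs with μ of 0.60 or more on either autosome. That is a usable boundary, and the great majority should pass. If most fail, revisit coverage, variant calls and the boundary first.
5. Using runs with a provisional X estimate of at least 0.70, mask X-linked megabase bins whose folded fractions average under about 0.65, then refit. Reduce both values to 0.60 if few runs are skewed. Restore the masked bins for your gene search, since they are where escapees are likely to lie.

Almost complete skew can hide heterozygous sites in RNA, so a run with oddly few X-linked SNPs is worth asking the submitters about in case DNA genotypes exist.

Draw your shortlist from the highest refitted X estimates among runs that pass on both autosomes.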